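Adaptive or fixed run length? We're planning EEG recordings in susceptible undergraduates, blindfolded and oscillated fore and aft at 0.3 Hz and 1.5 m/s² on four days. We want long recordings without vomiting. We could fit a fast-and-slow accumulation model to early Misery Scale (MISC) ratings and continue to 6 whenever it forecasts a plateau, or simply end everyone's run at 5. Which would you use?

Your adaptive option takes a calm history as permission to go closer to a limit. That fails wherever a response can idle and then surge, especially if the forecasting equation is incapable of producing a surge.

Standard accumulation models always settle towards a plateau, whereas some riders level off and then escalate abruptly. Why they do is unknown. The model can therefore underpredict for the very people you need to protect, and keep them moving until mild nausea, at 6. On the sparse evidence available, about a quarter of those tested repeatedly in your conditions retch or vomit within 30 seconds of that rating.

Use the fixed rule, since by the onset of nausea it may already be too late. Stop at the first report of 5 or higher, or 4 if avoiding vomiting matters more than EEG minutes. Ask riders to speak as soon as anything changes, and never let a forecast prolong a run. These earlier stops are precautions without a guarantee, so pilot yours, log symptoms after motion ends, and lower it if anyone retches.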